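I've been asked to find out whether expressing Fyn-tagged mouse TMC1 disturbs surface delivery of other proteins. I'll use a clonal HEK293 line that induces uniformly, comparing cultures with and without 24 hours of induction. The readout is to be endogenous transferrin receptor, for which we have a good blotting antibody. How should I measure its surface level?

Patchy expression is the obvious worry, but this line induces uniformly. Biotinylation is the natural method, though it sees only molecules with reachable attachment points and undercounts the rest. Surface mouse TMC1 is largely missed, probably because its outer lysines are inaccessible. To measure TMC1 itself, I would need membrane colocalisation backed by fractionation.

But the TMC1 band never enters my calculation. Transferrin receptor has a large extracellular domain that biotinylates readily, and poor labelling of the channel cannot change that answer.

I'll go ahead with sulfo-NHS-biotin on chilled cells, quench, lyse and collect on streptavidin. Then I'll blot for the receptor and a cytosolic leakage control, and compare surface-to-total ratios across independent inductions.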